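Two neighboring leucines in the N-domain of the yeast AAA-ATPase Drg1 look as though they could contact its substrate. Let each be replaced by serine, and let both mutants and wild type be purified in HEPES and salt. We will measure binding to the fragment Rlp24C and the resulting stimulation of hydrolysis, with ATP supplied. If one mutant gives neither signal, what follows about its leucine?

Most people would divide mutant by wild type, expecting the shared buffer to cancel. That requires purification to affect both equally. Yet a Drg1 variant can be unresponsive when purified without nucleotide and bind and respond when purified with ADP, while ADP purification lowers wild-type binding signal. These differences survive in assays containing ATP. The ratio therefore depends on mutation and preparation together, and separating them requires varying both. So purify all three proteins without nucleotide and with 1 mM ADP throughout, calculate mutant-to-wild-type ratios within each condition, and report both, labeled by purification.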